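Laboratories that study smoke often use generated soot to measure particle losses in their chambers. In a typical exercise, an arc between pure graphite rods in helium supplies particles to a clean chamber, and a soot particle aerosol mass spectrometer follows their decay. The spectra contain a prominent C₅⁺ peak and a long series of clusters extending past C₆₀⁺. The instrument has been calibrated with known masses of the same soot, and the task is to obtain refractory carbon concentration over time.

The ordinary full-cluster sum is correct here. Prominent C₅⁺ would be a warning in smoldering biomass smoke, where probable laser charring of organics justifies retaining only C₁⁺–C₄⁺. Pure graphite in helium, however, supplies no organic matter, and an arc produces real fullerenes and other refractory carbon. The heavy ions therefore belong to the sample. At each time point, total the nitrate-equivalent signal across the series and divide by RIE × CE, where RIE is the relative ionization efficiency for that same series and CE is the collection efficiency.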